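# A ganglion's own nitric oxide synthase activity masks a donor response seen in isolated neurons

When you carry a modulator's effect from cultured neurons into intact tissue, it is natural to expect the same response, and to blame opposing synaptic input if it disappears. In B19 motoneurons of the snail Helisoma trivolvis, the nitric oxide (NO) donor NOC7 at 100 µM depolarizes isolated cells by a few millivolts. The same dose does not depolarize B19 in excised buccal ganglia. The ganglion's own NO synthase activity prevents the response, and inhibiting that enzyme brings it back.

Ambient NO may already depolarize B19 as far as NO can. This saturation isn't established, and endogenous NO could instead sustain an inhibitory circuit that cancels the donor's effect. The following procedure works in either case.

1. Apply the same donor dose in culture and in tissue, recording membrane potential under whole-cell current clamp. In culture, readings at about 30 seconds and 3 minutes capture the initial and sustained phases.

2. If the tissue response is missing, suppress endogenous production. Incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole.

3. Apply 100 µM NOC7, which bypasses the blocked enzyme. Expect the depolarization to go from essentially nothing to about 3 mV, close to the initial response in culture.

4. Run a time-matched vehicle incubation to exclude recovery from time or solvent alone, and compare resting potentials before adding the donor. Treat saturation as the working explanation only if the inhibitor group alone responds and its baseline is more negative by about the size of the response.

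Do not rely on cadmium or low-calcium saline to separate direct effects from circuit effects, since both interfere with the neuron's own calcium entry. Even in isolated B19 cells, 500 µM cadmium abolishes the sustained donor response and removes about two thirds of the initial one.

The masking and its reversal hold for B19 membrane potential with 100 µM NOC7 in excised ganglia bathed in L-15 medium. Don't assume that they extend to evoked excitability, other doses or donors, plain saline, living animals, or other neurons and modulators. Suppressing production is still the place to start in similar tissue that makes its own modulator. Examining synaptic input and changes caused by culturing remains right when the response stays absent despite confirmed enzyme block and donor access.

When a dose works on isolated cells but fails in tissue that makes the modulator, suppress endogenous production and retest the same dose before invoking opposing circuit effects.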